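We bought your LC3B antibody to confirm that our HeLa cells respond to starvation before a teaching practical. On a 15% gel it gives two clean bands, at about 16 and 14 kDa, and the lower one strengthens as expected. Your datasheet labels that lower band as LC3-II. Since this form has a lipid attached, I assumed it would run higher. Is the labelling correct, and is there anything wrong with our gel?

The labelling is correct, and your gel is fine. LC3-II is slightly heavier, but its lipid makes it more hydrophobic, so it runs faster on SDS-PAGE. LC3-I at about 16 kDa and LC3-II at about 14 kDa is the expected pattern, and a stronger lower band fits a starvation response.

For the practical, keep your current conditions, with these points in mind:

- Compare LC3-II with a loading control such as actin, since LC3-I is detected less consistently.
- To demonstrate increased flux, run fed and starved cells with and without 100 nM bafilomycin A1 for the final two hours. Blocking degradation should give the strongest LC3-II band in the starved, treated sample.
- Prepare lysates fresh or freeze single-use aliquots, because LC3-I tolerates repeated thawing poorly.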